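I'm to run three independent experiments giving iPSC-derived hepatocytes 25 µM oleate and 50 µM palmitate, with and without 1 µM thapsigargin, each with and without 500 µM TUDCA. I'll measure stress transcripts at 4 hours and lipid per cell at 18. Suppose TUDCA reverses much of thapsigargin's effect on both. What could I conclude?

Fewer cells could mean less total lipid, but I'm measuring per cell. I also have two inputs feeding one signal, and a dominant one can hide relief of the other. That requires a heavy load: at 200 µM palmitate, fat alone supplies most of the signal and TUDCA rescue can disappear, perhaps partly because the chaperone can't cope.

Mine is 50 µM, within the range where rescue shows, and the fatty-acid-only wells already reveal thapsigargin's increment. I can read the result in the ordinary way, as support for an ER stress contribution at this load, allowing that TUDCA has other actions. I'll run the plan unchanged and report the fraction of added lipid that TUDCA removes.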